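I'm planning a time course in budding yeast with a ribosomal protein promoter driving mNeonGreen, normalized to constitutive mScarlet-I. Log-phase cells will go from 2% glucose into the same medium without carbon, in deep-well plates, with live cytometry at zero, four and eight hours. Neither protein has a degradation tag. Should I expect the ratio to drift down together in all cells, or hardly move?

Best answer: Both predictions assume that a drastic treatment leaves the link between gene activity and fluorescence intact. When that link changes, the reading changes too, whatever the gene is doing. People studying DNA repair run into this when a drug makes their reporter fluoresce without the deliberate cut it supposedly needs, masking inhibited repair.

Carbon removal is your equivalent of the drug, but it is known to cost you green signal. You may well see some cells drop into a separate low peak by four hours, and be tempted to call them fast repressors.

Only a subset of cells acidifies strongly without glucose, and acid probably dims their mNeonGreen while mScarlet-I stays bright. The commonly quoted pKa values are close, but those reported in yeast are about 5.4 and 4.0, respectively. At pH 5, that predicts roughly a threefold lower ratio with no promoter difference.

Use mScarlet-I for the promoter readout and revalidate it. Drop doublets and budding cells, then calculate red height over forward-scatter height. Starve separate constitutive controls of both colors alongside: green may split, but red/scatter should remain one peak.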